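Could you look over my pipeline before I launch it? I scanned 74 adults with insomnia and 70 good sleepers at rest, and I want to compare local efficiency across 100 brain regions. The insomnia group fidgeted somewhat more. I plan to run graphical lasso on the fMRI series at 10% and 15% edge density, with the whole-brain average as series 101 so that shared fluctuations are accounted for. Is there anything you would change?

Yes, take series 101 out of the model and use it as a regressor beforehand. Conditioning on the global signal sounds equivalent to removing it, but expect the extra node to leave motion effects intact. Graphical lasso is sensitive to motion at about 5–25% density, so at your settings fidgeting could pass for insomnia.

First remove drift, white matter, cerebrospinal fluid and 24 motion terms. Then fit x = a + b·g + e for each region, where x is its series and g is the whole-brain average. Give graphical lasso the 100 residual series e. Keep a version without global regression too, because that step can distort group differences.

Tune individual penalties to matched densities from 2% to 50%. The evidence comes only from young adults, so check the benefit yourself: correlate efficiency with mean framewise displacement in both versions, and bootstrap the difference using the same resampled people for each.

Finally, fit efficiency ~ group + mean displacement + mean connectivity, using each person's average pairwise correlation. If restlessness tracks insomnia, this adjustment may also remove some real effect.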